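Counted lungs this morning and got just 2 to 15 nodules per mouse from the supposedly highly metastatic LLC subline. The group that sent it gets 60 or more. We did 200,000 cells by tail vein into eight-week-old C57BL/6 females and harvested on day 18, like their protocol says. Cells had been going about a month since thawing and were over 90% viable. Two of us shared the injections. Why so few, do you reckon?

I'd suspect the month in culture first. Selected metastatic sublines can lose lung-colonizing ability with passage, especially if allowed to overgrow, while viability stays excellent. Thaw the earliest vial, test for mycoplasma and inject within two or three passages, harvesting at 50 to 70% confluence.

Next is delivery, so split today's counts by injector and injection order. A gap between you suggests partial misses, while falling counts suggest cells settling or deteriorating. Uniformly low counts favor the cells, and even your best mouse reached only a quarter of their figure. Warm the tails, remix before loading each syringe, and record any resistance or blebs.

Preparation could also differ. Ask the senders whether they keep the loosely attached and floating cells, which C57BL/6 substrain they use, and how they count. Trypsinize briefly, wash into serum-free PBS, strain, and inject 100 to 200 µL within about 30 minutes. If you counted fresh lungs by eye, recount under a dissecting scope after Bouin's fixation, since small nodules are easily missed.

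Before repeating at scale, compare fresh and current cells in about five mice each, with one injector. If both stay low, request a new vial or pilot 500,000 cells, watching for earlier breathing difficulty.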